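Whenever acceptance depends on a property that some good samples lack, those samples are lost together. Root DNA extracted with a soil kit can have dreadful absorbance ratios yet amplify fungal targets well, because contaminants that absorb ultraviolet light need not inhibit PCR. A purity requirement throws out usable extracts.

Similarly, small immune cells from mouse tumours carry proton currents so tiny that electrical leak distorts them. Standards suited to large currents would probably reject many valid recordings. Both rules test something other than what the experimenter needs to know.

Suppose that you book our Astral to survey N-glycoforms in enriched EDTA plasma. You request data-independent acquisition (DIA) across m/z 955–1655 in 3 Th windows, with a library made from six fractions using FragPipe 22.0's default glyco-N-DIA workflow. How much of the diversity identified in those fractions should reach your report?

Your identifications also face an acceptance test, at library export, and being correct does not ensure passing. In place of purity or current size, this workflow demands a UniMod database identifier for each glycan. Expect only a little over half the identifications to survive, with some compositions missing entirely.

Please don't book extra fractions or enlarge the glycan list to compensate, since both feed the same filter. We recommend searching the DIA data directly in Byonic with MS1-derived precursors. That gives about four times DIA-Umpire's matches, while MSFragger's data-dependent mode gives very few. Filter each run to a 1% false discovery rate, require repeat detection across replicates, and inspect key glycan assignments.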